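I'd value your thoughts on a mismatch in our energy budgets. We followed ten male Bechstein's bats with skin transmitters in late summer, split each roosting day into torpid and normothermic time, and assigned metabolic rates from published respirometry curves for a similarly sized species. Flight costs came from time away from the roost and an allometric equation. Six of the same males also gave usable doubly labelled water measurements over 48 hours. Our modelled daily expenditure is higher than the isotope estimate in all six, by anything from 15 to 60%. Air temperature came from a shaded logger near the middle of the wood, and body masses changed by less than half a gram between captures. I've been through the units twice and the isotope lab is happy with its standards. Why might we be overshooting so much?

Flight is my first suspect, because it costs so much that modest errors dominate the budget. Time away probably includes perching, night roosting and perhaps torpor, particularly in a gleaner like Bechstein's, and allometric equations can overestimate flight power. For each male, subtract modelled roosting costs from the isotope total and divide by time away. If the implied power is plausible for mixed flying and resting, check your night records for steady signals and recost those periods as rest. An overshoot that grows with time away supports this.

Next is roost temperature. Cavities can be warmer than your shaded logger, especially in sun or overnight, which would inflate your thermoregulatory costs. Put loggers in those roosts and rerun, or try adding 3 to 5°C now. Here the overshoot should track normothermic hours.

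Third, the borrowed curves may run high, or your threshold may be charging torpor and cooling at full normothermic rates. Try a threshold 2°C higher and a second species' curves. If you based cutoffs on modal or pre-emergence skin temperature, they could be much too low, since bats that use torpor heavily can read cold all day and even at departure. Look for cold stretches scored as normothermic, and if you find them, try each male's 80th percentile of all readings minus 3°C. That's only a rule of thumb, so check that the percentile falls among warm readings.

Make sure you're modelling exactly the 48 isotope hours, since bats often fly less and use more torpor after handling. With only six animals, change one assumption at a time to see which can close the gap. If none can be pinned down, use the isotope values for totals and present the modelled components as ranges.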